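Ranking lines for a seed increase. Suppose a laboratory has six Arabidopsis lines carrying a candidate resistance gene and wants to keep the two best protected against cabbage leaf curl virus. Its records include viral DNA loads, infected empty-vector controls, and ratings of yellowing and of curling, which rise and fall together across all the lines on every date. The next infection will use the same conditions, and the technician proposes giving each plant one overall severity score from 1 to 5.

Use the overall score as proposed, and compare each line with the infected empty-vector plants by Mann–Whitney test. A combined scale misleads when a gene relieves one symptom while another persists and holds the score up, as when a green plant stays curled. In these six lines, yellowing and curling already track each other at every date, so a single number represents both fairly. Rank the lines on that number, read the ranking alongside the viral loads, and increase seed of the two with the mildest disease and least virus.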